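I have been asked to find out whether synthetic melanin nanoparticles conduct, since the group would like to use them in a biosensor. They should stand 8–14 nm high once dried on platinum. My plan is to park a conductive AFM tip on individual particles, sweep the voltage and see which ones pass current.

Current alone won't settle this. On some setups, insulators resemble conductors until the tip is about 20 nm up, far beyond tunnelling range. Charge could be leaking from tip to platinum, or the pressed tip could be grazing the metal. Other labs get much lower limits, so I need to check ours.

I'll sweep similarly tall silica and gold particles with the same tip, force and substrate, logging tip height above the platinum every time. I'll credit current to melanin only at heights where silica stays at the noise and gold conducts.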